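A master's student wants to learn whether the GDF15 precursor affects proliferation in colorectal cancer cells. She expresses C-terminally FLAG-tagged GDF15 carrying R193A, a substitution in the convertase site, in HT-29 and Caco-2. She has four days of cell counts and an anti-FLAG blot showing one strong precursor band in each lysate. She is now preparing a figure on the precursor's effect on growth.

**Question 1. Does her blot establish that the cells were exposed only to precursor?**

It does not. Colorectal lysates contain almost exclusively precursor even with wild-type GDF15, so cleavage must be judged from conditioned medium. Nor is the mutation a guarantee, because each line has its own proteases. R193A resists processing in SW480 but still gives mature-sized protein in Caco-2. That evidence is limited to immunoblots of one mutant escaping in one line, so she must find out for herself what each of her hosts does.

**Question 2. How should she measure processing?**

She first scans the entire precursor, mature domain included, for two arginines separated by two residues. These motifs are only candidates, as folding may hide them. One at residues 209–212 is a possible but untested backup site.

She estimates each product at 0.11 kDa per residue, adds tags and glycans, and checks that it keeps FLAG, which distinguishes it from endogenous protein. The backup cut would shorten the mature chain by 16 residues, about 1.8 kDa, so the product could look normal.

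She then blots reduced medium from empty-vector, wild-type and mutant cultures of both lines, with SW480 as a control. Precursor should run near 35–40 kDa and mature protein near 12–15 kDa, whereas nonreducing gels would show dimers. Within each line, she compares mature/(mature + precursor) between mutant and wild type, remembering that precursor held in the matrix can inflate this fraction.

**Question 3. What should she do if mature protein persists?**

She should try convertase and metalloproteinase inhibitors separately, since the responsible protease is unknown. She can test the suspected site with a double mutant, confirming that it is secreted, or identify the product's N-terminus. She may assign a growth effect to precursor alone only where mature protein is negligible. Elsewhere, she needs another line or construct.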